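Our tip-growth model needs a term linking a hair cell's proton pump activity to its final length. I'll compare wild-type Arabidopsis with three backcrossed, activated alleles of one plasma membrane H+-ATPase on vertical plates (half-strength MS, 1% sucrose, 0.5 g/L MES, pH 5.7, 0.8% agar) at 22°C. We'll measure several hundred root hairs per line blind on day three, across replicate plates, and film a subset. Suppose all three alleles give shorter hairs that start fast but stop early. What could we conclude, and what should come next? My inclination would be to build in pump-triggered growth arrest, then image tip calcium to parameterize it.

Three backcrossed alleles giving the same phenotype make a background mutation unlikely, and blind scoring across replicate plates deals with observer bias and plate accidents. Filming separates slow growth from early stopping. The result would therefore show that activating this pump shortens the growth period on this medium.

The proposed model term says more, namely that a hair's own pump activity stops it. That requires mutant and wild-type hairs to grow in equivalent surroundings. However, pH 5.7 describes the medium as prepared, while a hair experiences the thin layer beside the root. MES at 0.5 g/L is only about 2.5 mM, and with a pKa near 6.1, most of it is already protonated. The agar is unstirred, and the alleles act in every cell expressing the gene, so a mutant root could acidify its surroundings well below those of the wild type. Moderate acidification loosens walls, whereas stronger acidification can halt or rupture a growing tip. A fast start and early stop could thus reflect acid released by the whole root, and all three alleles would share that effect.

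Calcium imaging would not separate these explanations, because external pH also affects tip calcium, and the gradient generally collapses when growth ends for any reason. It could supply precise parameters for what is really a property of the plate.

The next experiment should repeat the comparison on the original medium and on medium with about 20 mM MES at pH 5.7, matched for potassium and osmolarity, using a ratiometric indicator to measure pH beside the hairs. If surface pH equalizes and mutant hairs recover their growth duration, the model should link pumping to external pH and let arrest depend on that. If early stopping persists at matched surface pH, a pump-dependent arrest term becomes a reasonable working hypothesis and calcium imaging is worthwhile, although action within the hair itself would remain an assumption. Until that comparison is made, the arrest term should stay out of the model.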